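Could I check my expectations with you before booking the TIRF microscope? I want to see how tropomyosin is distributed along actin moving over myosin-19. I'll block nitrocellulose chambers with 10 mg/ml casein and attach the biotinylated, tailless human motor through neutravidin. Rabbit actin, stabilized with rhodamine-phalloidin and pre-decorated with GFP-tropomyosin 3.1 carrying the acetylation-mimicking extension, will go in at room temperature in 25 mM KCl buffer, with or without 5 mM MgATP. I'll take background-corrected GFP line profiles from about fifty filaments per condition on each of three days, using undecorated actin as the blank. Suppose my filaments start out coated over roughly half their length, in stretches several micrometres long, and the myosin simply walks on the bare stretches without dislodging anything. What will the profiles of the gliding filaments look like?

Let's ride along with one tropomyosin molecule. It grips actin weakly on its own, but it is joined head to tail with its neighbours, and the acetylation mimic strengthens those joints. A stretch of 3 µm holds roughly ninety molecules per strand, so ours is probably well inside a cooperative array. Its filament is diluted, flows into the chamber and lands on motors. When ATP arrives, they pull on the bare actin and our molecule goes along as a passenger.

Could it leave unaided, or become invisible, so that we wrongly blame the myosin? The vulnerable period follows dilution, when molecules lost from the ends of a stretch are less readily replaced. Prolonged washing could erode the coat considerably. However, we are starting with long stretches, and room temperature and the strengthened joints favour their survival during prompt imaging. To mimic displacement, the loss would also have to spare the filaments without ATP, which experience the same dilution and illumination. Gliding itself keeps the GFP well within the evanescent field, so it shouldn't hide the signal.

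Could the filament snap, leaving us to measure only bare fragments? That would require frequent breaks near the patch boundaries. With phalloidin, saturating ATP and little motor attachment to hold the coated regions back, we wouldn't expect this to dominate.

We should therefore see patchy profiles, with GFP plateaus several micrometres long covering roughly half of each filament on average, separated by gaps at the undecorated level. The patches will travel with the rhodamine signal, keeping their positions relative to the filament ends, and coverage should resemble that without ATP. Let's match the waiting times, keep a little free GFP-tropomyosin in the washes and ATP buffer, and take profiles from short single exposures so that movement doesn't smear the edges.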